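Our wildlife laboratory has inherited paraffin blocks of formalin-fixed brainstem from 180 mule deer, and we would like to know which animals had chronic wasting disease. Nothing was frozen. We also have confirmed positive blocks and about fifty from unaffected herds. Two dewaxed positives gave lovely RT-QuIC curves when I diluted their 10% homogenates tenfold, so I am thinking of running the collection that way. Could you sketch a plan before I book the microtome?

Hold off on that loading until you have seen what your fifty negatives do. Your tenfold step gives 10⁻² tissue. Dewaxed brain amplifies there, probably because the solvents remove inhibitors, but at 10⁻² and 10⁻³ uninfected samples may react too. Some laboratories see this and others do not, and two good positive curves cannot tell you which applies to yours.

Begin at the microtome. Budget two new blades per block, one to remove the exposed surface and one to collect sections. Prions transferred from a previous deer are real seeds and can react again however often you repeat the plate.

Next, run the negatives and a range of positives, weak ones included, from 10⁻² through 10⁻⁸. Keep processing alike, particularly any formic acid exposure, since that reduces seeding. If a negative reacts, recut it with two new blades and retest before deciding anything. Otherwise you could sacrifice sensitivity to hide a cutting problem.

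Then commit to the dilution with the clearest separation. Your first candidate is 10⁻⁴ tissue, a 1:1,000 dilution of your homogenate in PBS containing 0.1% SDS and N-2. That figure comes from human frontal lobe, so let your deer titration overrule it. Early infections may need heavier loading.

Seed four wells per animal, each with 2 µL into 98 µL, and average their fluorescence maxima. Your cutoff is the mean of the negative animals' averages plus five standard deviations, at that dilution and unchanged reader settings. Call a deer positive if it clears the cutoff with two or more wells rising. A lone rising well calls for another four, with all eight judged together. Random reactions often fail to repeat, but carry-over can persist, so cleanly recut doubtful animals as well.

Finally, try the locked settings on known blocks that played no part in choosing them. Send deer that react only at 10⁻² or 10⁻³ for immunohistochemistry.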